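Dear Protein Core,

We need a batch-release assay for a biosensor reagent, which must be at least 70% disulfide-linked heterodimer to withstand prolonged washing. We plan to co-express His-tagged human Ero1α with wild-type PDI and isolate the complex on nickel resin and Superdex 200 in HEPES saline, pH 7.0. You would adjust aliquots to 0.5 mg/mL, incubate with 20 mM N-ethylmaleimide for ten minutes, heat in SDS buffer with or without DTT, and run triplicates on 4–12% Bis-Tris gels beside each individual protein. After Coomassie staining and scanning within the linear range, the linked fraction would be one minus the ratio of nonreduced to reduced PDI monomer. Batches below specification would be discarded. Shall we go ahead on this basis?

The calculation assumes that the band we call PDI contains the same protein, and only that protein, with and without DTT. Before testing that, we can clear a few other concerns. SDS separates noncovalent complexes, and Superdex removes large aggregates. Band identity itself can be tested in the individual protein lanes, with and without DTT.

But does the bond survive sample preparation? Each PDI active site has two cysteines. When the first is linked to Ero1α, the second sits beside it, able to break that link. N-ethylmaleimide is in large excess, but it meets a folded complex in which this cysteine may be buried. On unfolding, the cysteine could attack its neighbour before being alkylated, and extra reagent or time would not cure inaccessibility. Linked PDI would then run as monomer, and good batches could fail in all three replicates.

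We should treat the value as a lower bound and discard nothing on that basis. First, measure the partners' molar ratio on a reducing gel that resolves them. Second, assay a complex whose PDI has the resolving cysteine changed to alanine. A ratio near 1:1, with much more linkage in the mutant, would point to loss during preparation, although the mutant may overstate wild-type linkage.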